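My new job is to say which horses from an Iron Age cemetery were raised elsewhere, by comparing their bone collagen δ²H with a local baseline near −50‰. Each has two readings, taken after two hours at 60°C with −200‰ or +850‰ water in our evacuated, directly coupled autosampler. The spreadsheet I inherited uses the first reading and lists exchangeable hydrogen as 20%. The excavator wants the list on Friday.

Replace that 20% with each horse's measured fraction, f = reading difference/(1050α), stating the fractionation factor α. I expect about 6%, roughly 5–10%, meaning differences around 60–65‰. The traditional 17–25% is mostly offline data, perhaps swollen by re-adsorbed moisture, and halving it still overshoots.

Then I'll recompute (δtotal − fδex)/(1 − f), taking δex = α(δwater + 1000) − 1000. Keeping 20% could lift local horses by about 25‰ and turn them into imports. Other labs' findings are mixed, so I'll check our pairs before trusting 6% either.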